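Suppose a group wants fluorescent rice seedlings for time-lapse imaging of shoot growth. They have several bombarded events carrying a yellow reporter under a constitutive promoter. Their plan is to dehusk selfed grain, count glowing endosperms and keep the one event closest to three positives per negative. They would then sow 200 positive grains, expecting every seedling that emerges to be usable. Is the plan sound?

The plan rests on an unmeasured quantity. Let E mean fluorescent endosperm and S a fluorescent seedling. Selfing a plant hemizygous at one endosperm-expressing locus gives P(E) = 1 − (1/2)² = 3/4.

Double fertilization normally delivers the same inserts to both tissues, but inheritance does not establish expression. From N germinated positive grains, the expected usable number is N(1 − f), where f = P(not S | E). Since f appears nowhere in P(E), even a perfect ratio cannot determine it.

In bombarded emmer wheat with mostly multicopy inserts, f can reach 1 in an occasional event. For rice this is a risk, and no value can be borrowed.

To estimate f, germinate n positive grains per event, alongside negative grains and wild type, and divide the dark seedlings from positive grains by n. The chance of seeing none is (1 − f)ⁿ. Setting this to 0.05 with n = 30 gives an upper 95% limit of about 0.10.

The group should therefore test 30 from each event, then sort on endosperm with spot checks if none fails, select seedlings if a few fail, and change events if most fail.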